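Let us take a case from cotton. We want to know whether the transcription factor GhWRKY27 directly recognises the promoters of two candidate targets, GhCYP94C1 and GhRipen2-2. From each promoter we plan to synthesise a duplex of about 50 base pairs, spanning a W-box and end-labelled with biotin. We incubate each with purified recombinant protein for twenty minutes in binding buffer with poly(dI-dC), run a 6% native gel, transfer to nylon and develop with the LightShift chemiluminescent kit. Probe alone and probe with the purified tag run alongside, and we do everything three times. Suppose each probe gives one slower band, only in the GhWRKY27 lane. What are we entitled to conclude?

We notice first that the binding buffer contains poly(dI-dC). This matters because many proteins cling to any DNA, and we might wonder whether our shifts reflect no more than that. At usual kit amounts, however, the unlabelled polymer outweighs the probe by roughly a thousandfold, so an indiscriminate binder would be largely soaked up. General sticking also tends to give smears or ladders, whereas we see one discrete complex with each probe, three times over. Could the protein be holding the biotin instead? That would require a biotin-binding site, which we have no reason to expect in a WRKY protein, while each duplex carries the very motif this family binds. The tag lane excludes binding by the tag, and using purified protein removes the need for any plant partner.

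We may therefore conclude that GhWRKY27 binds directly to the tested fragments of both the GhCYP94C1 and GhRipen2-2 promoters in vitro. The W-box is the likely contact, which a mutated probe would pin down, and both genes stand as good candidates for regulation in the plant.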